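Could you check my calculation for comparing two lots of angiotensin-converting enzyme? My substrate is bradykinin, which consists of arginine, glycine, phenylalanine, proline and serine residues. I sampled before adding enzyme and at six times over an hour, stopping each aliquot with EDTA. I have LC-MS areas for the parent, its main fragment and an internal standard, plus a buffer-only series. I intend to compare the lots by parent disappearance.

Parent disappearance will serve you well. It misleads when a substrate, typically one with methionine, oxidizes during incubation. Uncut molecules then move to a higher mass, and their signal has to be added back to the parent's. Bradykinin has no methionine, cysteine or tryptophan, and its residues do not oxidize appreciably in an ordinary enzyme assay, so there is nothing to add.

Divide the bradykinin area by the internal standard area in each injection, keeping the same charge states throughout. Call that ratio R, and calculate percent remaining as 100 × R(t)/R(0). Check that the fragment accumulates as the parent declines and that the buffer-only series stays level. Loss without products would be a reason to look for adsorption to the tubes.

If the curves are exponential, fit each to 100 × exp(−kt) and report a half-life of 0.693/k. Provided both lots were tested at the same enzyme and substrate concentrations, the ratio of their rate constants gives their relative activity under your conditions.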